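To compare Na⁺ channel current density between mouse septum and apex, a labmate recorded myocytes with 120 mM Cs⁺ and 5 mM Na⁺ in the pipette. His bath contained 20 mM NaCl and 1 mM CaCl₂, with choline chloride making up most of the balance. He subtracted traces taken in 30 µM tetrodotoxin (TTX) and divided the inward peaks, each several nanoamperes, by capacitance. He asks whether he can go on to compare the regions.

He can proceed as planned. Internal Cs⁺ becomes a problem when the bath is Na⁺-free and the signal is the tiny Ca²⁺ current through TTX-sensitive channels. In that setting, slight outward Cs⁺ permeation can equal or exceed the inward flux, and subtraction cannot separate them because TTX blocks both. Such experiments need impermeant N-methyl-D-glucamine in the pipette.

His bath contains 20 mM Na⁺, however, and he is measuring a Na⁺ current of several nanoamperes. The channels strongly prefer Na⁺ to Cs⁺, so Cs⁺ efflux is negligible at the inward peak. Cs⁺ is doing its intended job of blocking K⁺ channels, and there is no reason to replace it or repeat the recordings.

He should make the ordinary checks that series resistance was compensated, voltage control was adequate and each recording stayed stable during TTX application. He can then plot [I(control) − I(in TTX)] / capacitance against voltage for each cell and compare the septal and apical curves, accounting for cells that came from the same heart.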